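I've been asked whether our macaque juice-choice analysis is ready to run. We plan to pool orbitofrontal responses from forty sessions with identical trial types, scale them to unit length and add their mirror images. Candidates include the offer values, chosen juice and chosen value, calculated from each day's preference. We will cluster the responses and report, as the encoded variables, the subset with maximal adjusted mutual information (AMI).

The last sentence makes me pause, because it turns a count of distinguishable groups into a count of underlying things. Anything that lumps those things together shrinks the total without producing an obvious error. Yeast that fail to separate after division do this on a plate, where several joined cells grow into one perfectly ordinary colony.

My colonies are response clusters. Chosen value rises with the offer values, so their centres are near each other, and pooling days with different preferences widens each cloud. Real clusters probably merge, and AMI's correction for chance also works against extra variables. In data like ours I should expect a peak near two variables where regression supports four. We would be announcing that the others aren't encoded.

Besides setting aside two-cluster solutions, which mirroring alone can produce, the plan needs one change before it runs. The AMI maximum gives a conservative count, so the number must be decided in its own step. I'll add variables by regression until the next explains less than another 5% of responses. Then I'll report AMI's best subset at each size, note which variables recur across pools, and base our claim on the size that regression supports.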